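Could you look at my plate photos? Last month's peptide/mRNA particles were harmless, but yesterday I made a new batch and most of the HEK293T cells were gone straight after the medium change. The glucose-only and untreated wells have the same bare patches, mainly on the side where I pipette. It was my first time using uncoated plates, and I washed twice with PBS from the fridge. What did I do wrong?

You most likely washed the cells off. I can't see any photos here, but bare patches on the pipetting side, including in untreated and glucose-only wells, point clearly to that. HEK293T cells attach weakly, and uncoated plates, cold PBS and two washes together will lift them in sheets. Nothing so far suggests that your new particles are toxic.

Go back to coated plates, or cover the wells with 0.1 mg/mL poly-D-lysine for an hour, rinse three times with sterile water and let them dry. Seed about 24 hours ahead, aiming for 70 to 80% confluence, since overgrown monolayers peel more easily.

Skip the washes if you can. If you need to remove serum, rinse once with serum-free medium at 37°C. Tilt the plate, remove liquid with a hand pipette and add the replacement slowly down the wall, a few wells at a time so that nothing dries. After transfection, you can also top up with complete medium instead of exchanging it, provided the cells tolerate longer exposure.

On the repeat, look under the microscope just before and after each liquid change, which will reveal any step that still loses cells. Keep the same controls, and only suspect the new batch if they stay intact while the particle wells deteriorate. In that case, try half and a quarter of the dose.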